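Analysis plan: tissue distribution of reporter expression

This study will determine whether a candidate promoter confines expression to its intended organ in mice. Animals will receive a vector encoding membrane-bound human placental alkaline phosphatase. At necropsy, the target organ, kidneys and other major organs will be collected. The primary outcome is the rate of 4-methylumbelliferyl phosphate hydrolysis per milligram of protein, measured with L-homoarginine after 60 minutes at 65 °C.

Each rate combines reporter activity with any surviving host activity. Limited evidence indicates that the host share can be large in mouse kidney despite both treatments, so high renal rates will be presumed endogenous. We will assay several vehicle-treated mice concurrently and report treated minus vehicle means by organ, with confidence intervals. Declaring renal expression will require both an excess over vehicle and confirmation by staining or reporter mRNA. Similarly high rates with negative staining will exclude kidney from specificity comparisons, with the reason stated. Missing controls will leave it unresolved.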